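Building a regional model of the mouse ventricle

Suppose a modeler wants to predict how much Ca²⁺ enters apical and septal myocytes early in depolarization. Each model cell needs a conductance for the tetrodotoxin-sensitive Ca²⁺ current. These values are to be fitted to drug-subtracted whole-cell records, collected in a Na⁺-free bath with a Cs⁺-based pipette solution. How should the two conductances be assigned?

The Cs⁺ in the pipette makes these records unsuitable for fitting. It leaves through Na⁺ channels, and because tetrodotoxin blocks this efflux, the subtracted trace contains it alongside Ca²⁺ influx. At the apex the efflux wins, so the model would lose a Ca²⁺ pathway that real cells possess. Internal K⁺ also flows outward. Impermeant N-methyl-D-glucamine (NMDG⁺) reveals the apical inward current at room temperature. Obtain records with 150 mM NMDG⁺ replacing pipette Cs⁺, using identical solutions for both regions, and fit the conductances to those subtracted current densities.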